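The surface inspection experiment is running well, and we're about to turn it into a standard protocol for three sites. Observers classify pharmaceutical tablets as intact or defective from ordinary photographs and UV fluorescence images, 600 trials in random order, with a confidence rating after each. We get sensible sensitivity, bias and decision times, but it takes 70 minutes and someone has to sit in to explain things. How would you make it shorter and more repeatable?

I'd cut it to about 240 fixed trials with self-running instructions, which should take around 30 minutes. First, subsample your existing sessions at 160, 240 and 320 trials, and take the shortest that gives acceptable precision. Check the first 240 alone too, since fatigue may affect later trials.

- Use 60 intact and 60 defective tablets per image type, covering your defect types and severities at about 75 to 80% correct.
- Unless inspectors switch between image types on the job, block them in counterbalanced order, shuffling intact and defective within blocks. Among ordinary photographs, UV images might draw "defective" just for looking odd, and switching may slow decisions. That's uncertain for tablets, so pilot both versions and compare the UV-minus-photograph gaps in bias and time.
- Replace the explainer with on-screen examples built from the questions people usually ask. Follow with 20 easy practice trials with feedback, requiring 80% correct and allowing one retry.
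- Offer a short break every 60 trials.
- Ship one version-locked program with automatic scoring. Specify the monitor, calibration, viewing distance and room lighting, which especially affects dark UV images.

Merging the decision and confidence into one six-point response saves more time, but choose it only if you can give up comparable decision times. If you're certifying individuals, use two sessions, since 120 trials per image type gives a d′ standard error of about 0.25.

Before launch, have five or so newcomers per site run it unaided, twice, a week apart, to expose confusing instructions and gross site differences. Keep a second matched image set for retests so that nobody recognises the tablets.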